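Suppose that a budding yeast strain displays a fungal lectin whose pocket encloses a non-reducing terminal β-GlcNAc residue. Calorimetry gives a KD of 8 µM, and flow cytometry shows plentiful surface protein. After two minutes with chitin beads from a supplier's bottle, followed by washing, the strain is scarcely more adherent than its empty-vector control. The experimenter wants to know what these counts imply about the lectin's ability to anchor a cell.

Let A be the contact area and σ the density of reachable chain ends. The contact offers n = σA ligands. If each is independently engaged with probability p, a rough model gives:

Expected bonds = σAp ≤ σA.

Micromolar bonds are usually short-lived, so surviving a wash takes several together. If σA is below about one, no amount of display supplies them. That is plausible for chitin, where each long chain has one suitable end, possibly buried. Background counts therefore cannot distinguish a useless lectin from a small σ.

To separate these explanations, raise σ by cutting the chains. Keep some beads untreated and partially digest the others with an endo- and exochitinase mixture. Try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes, although these conditions are unvalidated. Wash away liberated sugars, which would lower p. Assay both strains on every preparation, and take the mildest treatment that separates them with the beads intact.

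Adhesion confined to displaying cells on digested beads supports the model, although σ itself remains unmeasured.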